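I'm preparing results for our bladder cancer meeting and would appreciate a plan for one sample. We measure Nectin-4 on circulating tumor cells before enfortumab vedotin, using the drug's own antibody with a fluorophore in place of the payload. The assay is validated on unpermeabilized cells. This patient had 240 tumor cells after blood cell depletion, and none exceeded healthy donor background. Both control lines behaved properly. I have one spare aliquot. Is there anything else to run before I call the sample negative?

Keep the spare aliquot in the freezer and make the call.

The deciding detail is your reagent. Extra testing is warranted when a diagnostic antibody reads a protein's intracellular tail and the drug attaches outside the cell. A splice variant could then lose the first site and retain the second, with no hint from the control lines. You stained with the drug's own antibody, so a variant that kept the drug's site would also keep the site for your stain. Sequencing the tail would not change your interpretation.

Finish your routine image review, making sure that no Nectin-4-positive, leukocyte-marker-negative cells were discarded for lacking epithelial staining. Then record the positive fraction as zero out of 240 and attach the control results.

For the meeting, say, "The Nectin-4 epitope recognized by enfortumab vedotin was not detected on the sampled circulating tumor cells." Add that very low expression can escape the assay and that metastases may differ from cells in blood. The treating team should weigh this alongside the clinical picture and should not withhold the drug on this result alone.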